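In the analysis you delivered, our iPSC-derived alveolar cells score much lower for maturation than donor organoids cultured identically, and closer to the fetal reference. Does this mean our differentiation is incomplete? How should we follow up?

Not necessarily. iPSC-derived AT2s are typically more fetal-like and proliferative than adult cells, even in identical medium, so my best bet is correctly specified but immature cells. The score alone can't exclude a mixed culture or a feeder effect, so I'd follow up in this order.

1. Check identity in the existing data. Broad NKX2-1, SFTPB, SFTPC and ABCA3 expression with low SFTPA1/2 and MHC class II suggests immaturity. Loss of NKX2-1 with CDX2, AFP or TFF1 indicates non-lung drift, while KRT17 and CLDN4 suggest a transitional state.

2. Check whether proliferation drives the gap. Remove cell cycle genes from the score and, with single-cell data, compare only noncycling cells, since dividing cells can look fetal.

3. If identical culture included feeders, rescore iPSC-derived cells grown feeder-free for about a week, to similar confluence. MRC5 fibroblasts can lower their SFTPC and induce that transitional state, widening the gap, though other feeders may differ.

4. If identity is sound, try withdrawing CHIR for five to seven days, or 7 to 14 days at air-liquid interface, alongside unchanged cultures. Expect partial improvement.

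5. If the culture is mixed, re-sort on CPM or your NKX2-1/SFTPC reporter, and repeat the differentiation only if identity won't hold.

6. Confirm function by blotting for mature SP-B and looking for lamellar bodies by electron microscopy, ideally across three differentiations.

If they process surfactant, you can reasonably proceed, describe them as immature AT2s and confirm adult-specific findings in donor cells.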